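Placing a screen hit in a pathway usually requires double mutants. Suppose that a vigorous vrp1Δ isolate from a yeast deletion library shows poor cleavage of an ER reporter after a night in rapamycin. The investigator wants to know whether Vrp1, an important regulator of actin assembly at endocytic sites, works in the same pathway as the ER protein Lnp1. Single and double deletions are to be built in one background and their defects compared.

Establish that a newly made mutant survives the treatment before building any doubles. Severe actin-patch mutants tolerate prolonged rapamycin badly, and fresh end3Δ cells die extensively by 16 hours. An unexpectedly vigorous library isolate probably carries a suppressor, and cleavage in dying remakes cannot establish epistasis.

Compare parent, library and new strains at 25 °C and 37 °C. Heat sensitivity confined to the new strains suggests suppression, although it does not prove it. Count dead cells early and late in treatment, keeping the overnight endpoint only if survival is good.

Otherwise, block actin assembly acutely in wild-type and lnp1Δ cells. Apply the Arp2/3 inhibitor CK-666 at 250 µM, or vehicle, for 90 minutes, verify patch disruption, and add 200 ng/mL rapamycin. Since inhibition also kills overnight, score the percentage of Atg11 puncta bearing Atg40 at zero and three hours. A defect blunts the normal, roughly threefold increase.

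This tests actin's contribution to an early step. For degradation, build the doubles with the milder myo5Δ, and verify bulk autophagy with Pho8Δ60.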